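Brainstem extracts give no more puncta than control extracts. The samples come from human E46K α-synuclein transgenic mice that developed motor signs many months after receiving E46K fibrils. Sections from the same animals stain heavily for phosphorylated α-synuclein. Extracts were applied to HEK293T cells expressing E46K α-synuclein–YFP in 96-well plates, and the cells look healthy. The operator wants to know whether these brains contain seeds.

Suspect the reporter first. Matching the seed's sequence does not ensure detection. A strain that builds up slowly in neurons may be diluted away in cells that divide every day.

Repeat the assay with full-length α-synuclein–YFP carrying both E46K and A53T. The first mutation is thought to provide a compatible fold and the second faster aggregation. A53T alone is no substitute, as it can also miss these seeds.

Plate the old and new lines together, using the stained brains as known positives. Success with recombinant fibrils does not validate a line for tissue. On about day four, calculate total aggregate fluorescence divided by cell count, and compare each line with its own wells of control-inoculated brain. This comparison matters because the remedy has limited support and its mechanism is unproven.

If signal appears, exclude residual inoculum. Injected mass multiplied by the brain fraction per well, divided by well volume, should be far below the detection limit of a fibril titration. If signal remains absent, blot for insoluble total α-synuclein and pilot other reporters.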